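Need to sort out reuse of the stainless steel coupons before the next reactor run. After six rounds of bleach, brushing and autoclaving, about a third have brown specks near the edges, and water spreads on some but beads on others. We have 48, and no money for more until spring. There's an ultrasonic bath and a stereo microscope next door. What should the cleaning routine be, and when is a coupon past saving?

The specks are probably rust from bleach pitting, and the beading suggests residual grease or biofilm. Drop the bleach, especially before autoclaving. Most coupons should be recoverable.

After each run, disinfect with a chlorine-free product, brush softly and sonicate for 5 to 10 minutes in laboratory detergent, keeping coupons apart. Rinse, sonicate in deionized water and check that water sheets evenly. If it beads, degrease with acetone and rewash. Dry, then autoclave.

This time, also scrub off the specks with nylon and passivate all 48 after cleaning, using 10% citric acid at 50 to 60°C for 30 minutes. Rinse well.

Retire coupons with pits or deep scratches on the sampled surface under the stereo microscope, or rust returning after overnight soaking in water. Randomize the rest across treatments.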